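How many things does one mutation break? In yeast's origin recognition complex, which marks where DNA copying starts, a mutation used to stop ATP hydrolysis also weakens DNA binding under stringent conditions. Hydrolysis gets blamed for both defects.

Similarly, trimming the last residue from a docking site for 14-3-3 proteins can seem to abolish binding in cells. Affinity falls only moderately, but the site also receives less of the phosphate that docking requires. In each case two functions depend on one part, and their combined loss is charged to one.

**Exercise.**

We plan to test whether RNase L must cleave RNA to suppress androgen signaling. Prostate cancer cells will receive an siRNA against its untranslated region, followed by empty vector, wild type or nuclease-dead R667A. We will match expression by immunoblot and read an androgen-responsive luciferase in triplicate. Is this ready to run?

**Solution.** Here too, a single change is trusted to remove a single function. Cleavage corresponds to hydrolysis or affinity, while the unmeasured casualty may be contact with another protein. A reporter that stays high would make cleavage seem necessary. Yet R667A fails to suppress this signaling, while Y312A, which is inactive through defective activator binding, suppresses it fully.

The plan therefore needs other routes to inactivity. Add Y312A and the nuclease-free fragment 1–335 at matched levels. Verify inactivity by assaying ribosomal RNA cleavage after poly(I:C) transfection in cells lacking endogenous activity. If either is inactive and still lowers the reporter, that argues against a need for cleavage, whatever R667A does.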